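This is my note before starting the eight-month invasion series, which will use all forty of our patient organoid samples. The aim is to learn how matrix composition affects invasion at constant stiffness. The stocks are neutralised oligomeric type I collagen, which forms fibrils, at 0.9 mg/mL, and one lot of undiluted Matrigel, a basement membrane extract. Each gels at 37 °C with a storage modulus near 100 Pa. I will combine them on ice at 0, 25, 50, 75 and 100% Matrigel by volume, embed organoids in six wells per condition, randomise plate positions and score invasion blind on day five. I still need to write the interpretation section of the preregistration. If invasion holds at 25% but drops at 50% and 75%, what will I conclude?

My first instinct is to conclude that basement membrane components restrain invasion above a threshold, independently of stiffness. But I only know the modulus of the two stocks. I am assuming that mixing two 100 Pa gels gives another 100 Pa gel.

These materials form different networks, and each dilutes the other. My three mixtures contain about 0.68, 0.45 and 0.23 mg/mL collagen. I know that biopolymer gels generally stiffen with roughly the square of concentration, or more steeply. If the networks simply add, a square law gives about 63, 50 and 63 Pa, and a cube law gives 44, 25 and 44 Pa. Matrigel also barely gels at quarter strength, and my most dilute collagen may hardly form a connected network. Invasion could fall because cells have nothing continuous to pull against.

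Could the components rescue each other? Matrigel might brace the fibrils and restore stiffness, but it might equally disturb their assembly. I have no reason to expect exact compensation at all three ratios, so I think softer mixtures are more likely than constant stiffness.

Would the pattern itself settle it? My simple calculation makes 25% and 75% equally soft, so different invasion there would seem to implicate composition. Yet that symmetry requires both materials to respond identically to dilution. Collagen could still carry the 25% gel while neither network supports the next two well. Recovery at 100% would hint at mechanics, but low invasion there would be ambiguous, since many organoids invade pure Matrigel poorly. Plate position and scoring bias are already handled, and forty patients would only reproduce a material confound more precisely.

Before using any samples, I will measure the storage modulus of all five cell-free formulations after my actual gelation procedure. If the mixtures differ, I will reformulate from more concentrated stocks until they match within a preregistered tolerance.

Only with that match will I conclude that replacing fibrillar collagen with Matrigel reduces invasion at comparable bulk stiffness, through ligands, architecture or both. Without it, the drop would not tell me whether composition or softening was responsible.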